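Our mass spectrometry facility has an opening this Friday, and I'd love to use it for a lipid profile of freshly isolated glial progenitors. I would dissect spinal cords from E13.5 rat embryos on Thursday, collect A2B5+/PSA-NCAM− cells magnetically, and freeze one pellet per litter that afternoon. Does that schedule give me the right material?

Yes, take the slot. Freezing straight after this sort gives the wrong material when the source is embryonic rat dorsal telencephalon. Some neurons there share A2B5 and dominate the fraction, which is why those preparations get a week in bFGF on fibronectin/laminin with two passages. You're dissecting spinal cord, where the sort gives glial progenitors directly.

On Thursday, deplete PSA-NCAM+ cells, select for A2B5 and count the yield. Wash in the facility's usual cold buffer, snap-freeze equal numbers of cells per pellet, and submit them on Friday.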